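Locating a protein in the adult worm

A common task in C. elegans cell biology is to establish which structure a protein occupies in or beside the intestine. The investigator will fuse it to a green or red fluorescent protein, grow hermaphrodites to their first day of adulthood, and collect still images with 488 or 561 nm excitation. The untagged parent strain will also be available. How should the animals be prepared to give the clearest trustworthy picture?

Live mounting leaves the gut's own fluorescence superimposed on the reporter. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most of this background at both wavelengths. Fusions to SID-2, MEL-28 and LGG-1 keep their brightness and position, but several others dim or become disorganized. Every reporter therefore needs a comparison.

1. Divide tagged and untagged worms into live and fixed groups of about five.
2. Fix in a 1.7 ml tube without levamisole. The best exposure has yet to be settled, so start with about 1 ml of 95°C water, compare times from a few seconds to a minute, and cool promptly.
3. Paralyze the live groups in 3 mM levamisole. Mount all groups on grooved 10% agar pads, sealed with beeswax.
4. Image that day with identical acquisition and display settings. Assess background in untagged animals and the reporter away from gut granules.

Heat rounds the gut lumen, so study its shape live. Also stay with live imaging if the reporter loses its pattern. If it merely dims while contrast improves, use fixed worms for location only. If background falls and the reporter survives intact, adopt fixation.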